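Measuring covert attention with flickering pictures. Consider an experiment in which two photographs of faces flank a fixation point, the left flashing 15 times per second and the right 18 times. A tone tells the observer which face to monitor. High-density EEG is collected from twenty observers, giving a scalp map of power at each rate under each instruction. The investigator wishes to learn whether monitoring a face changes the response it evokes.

These signals arise because each visual hemifield projects to the opposite hemisphere, where its flicker response is usually greatest. Attention, however, need not simply amplify that pattern, and its effect can emerge ipsilaterally. Electrodes chosen for strength, even with instructions pooled, may thus overlook it.

The remedy is a whole-scalp, cluster-based permutation test of attended against unattended power. Adjacent paired t-values of like sign that pass p < .05 are summed. Each sum's magnitude is judged against the largest absolute sums from 1,000 or more random sign reversals of observers' difference maps, with correction for both rates.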